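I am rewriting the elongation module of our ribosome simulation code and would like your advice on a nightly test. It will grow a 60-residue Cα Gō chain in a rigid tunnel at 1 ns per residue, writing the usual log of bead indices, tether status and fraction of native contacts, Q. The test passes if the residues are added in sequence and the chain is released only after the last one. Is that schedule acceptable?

Yes, it is. Rapid growth inside a tunnel does make a Gō chain's Q artificially high, which matters whenever someone uses the run to judge folding during synthesis. Your pass condition depends only on the order of events, and extra contacts cannot change that.

Have the test assert that each new bead has the next index, that all 60 appear exactly once, and that release follows the final addition. Longer intervals would only delay the same verdict. Keep the nightly test at 1 ns per residue.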